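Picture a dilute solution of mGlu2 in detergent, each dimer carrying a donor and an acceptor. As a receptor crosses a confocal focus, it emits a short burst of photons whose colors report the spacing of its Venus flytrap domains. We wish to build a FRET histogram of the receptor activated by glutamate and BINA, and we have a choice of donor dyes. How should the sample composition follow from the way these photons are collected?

Begin by counting molecules. A focus of about one femtoliter holds, on average, 0.03 receptors at 50 pM. At the conventional 10 µM, it holds about 6,000 molecules of BINA. Choosing the dose by pharmacology alone assumes that this whole addition is dark.

It is not dark at 488 nm, where adding BINA raises the fluorescent background of solubilized mGlu2 samples. This premise comes from experience at the bench, so it supplies a direction without a measured coefficient.

Next, write the background rate as B ≈ B₀ + kc, where B₀ is the rate without modulator and c is the dose from a given stock. The term kc may come from BINA, an impurity or the solvent, and each scales with the amount of stock added.

A receptor giving S photons per second is detectable only when S is well above B. During a burst of length t, about Bt background photons also enter the counts used to calculate FRET. Subtracting their average does not remove their noise or recover missed bursts.

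Now consider binding. In the simplest model, occupancy is c/(K + c), with K the dissociation constant. Occupancy levels off while kc keeps growing. Going from 10 to 1 µM thus removes roughly nine tenths of the added background at a smaller cost in occupancy. In practice, 1 µM yields usable histograms and still promotes full reorientation with a saturating full agonist. For Cy3B or AF546 excited at 535 nm, keep 10 µM, and report the difference when comparing sensors.

The AF488/AF647 procedure follows:

1. Passivate wells with 1 mg/ml BSA for at least 1 hour.
2. Prepare 30 to 100 pM receptor in Tris-buffered salts at pH 7.4, with 0.005% LMNG, 0.0005% CHS and 0.005% GDN.
3. Set starting powers of 25 µW (488 nm) and 12 µW (635 nm).
4. Set burst selection to a 40-photon minimum, a 0.16 ms maximum interphoton time and a stoichiometry of 0.3 to 0.7.
5. Add 10 mM glutamate and 1 µM BINA, and record.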